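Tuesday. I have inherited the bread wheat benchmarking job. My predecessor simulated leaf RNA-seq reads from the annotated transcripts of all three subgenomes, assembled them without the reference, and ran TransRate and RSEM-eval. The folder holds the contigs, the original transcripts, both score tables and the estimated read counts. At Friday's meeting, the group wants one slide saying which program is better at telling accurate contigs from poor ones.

First I need a measure of truth. I will pair contigs with transcripts by reciprocal best alignment and compute F = 2PR/(P + R), with P as correct bases over contig length and R as correct bases over transcript length. Unpaired contigs get their own tally, as they are not necessarily wrong.

My instinct is to correlate each score with F and stop. But wheat has many near-identical transcripts, so contigs will compete for reads. A correct contig contained in a longer one may be assigned nothing and score at the bottom. That is a fair penalty for redundancy, which F does not measure. Enough such rows could hurt one program much more than the other and even reverse their order.

So I will plot both scores against F and look for a bottom band reaching into high accuracy. I will flag TransRate scores at the minimum and, provisionally, RSEM-eval impact scores of zero or less, checking that cutoff against the read counts. Any clamping of negative scores stays in the plot. I also need to confirm that the accurate flagged contigs are nearly readless and sit inside other contigs, because real misassemblies can land at the bottom too.

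Then I need two sets of Spearman correlations, with ties averaged. The first uses every paired contig. The second omits anything flagged by either program, so both face the same rows.

The slide gets two columns, each with the contig count, both correlations, and their difference with a paired bootstrap interval. The flagging rules and each program's flag count go underneath. I cannot show just the trimmed column, since I chose its rows using the very scores under test.

If the columns agree, I can name a winner for this assembly. If they disagree, the headline will say that the ranking depends on the bottom-scored contigs.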